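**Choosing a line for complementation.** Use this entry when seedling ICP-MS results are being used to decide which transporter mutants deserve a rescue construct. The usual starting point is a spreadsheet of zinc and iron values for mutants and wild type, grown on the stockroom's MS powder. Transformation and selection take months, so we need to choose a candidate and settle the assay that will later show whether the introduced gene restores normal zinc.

1. Obtain the powder's complete formulation before trusting the shortlist. Premixes may depart from standard MS by including citrate, which can decrease seedling iron and create genotype-specific zinc differences that a wild-type control cannot cancel.
2. Retest candidates on standard MS mixed from separate salts, supplemented with 0, 50 and 100 µM citrate at pH 5.7, beside the stockroom product. This matters most because it isolates citrate's contribution.
3. Harvest three or more pools of approximately 200 seedlings per combination on day 10. Keep ages identical, since age also changes the gap.
4. Express each metal as mutant divided by wild type, and test the interaction between genotype and citrate. The effect is thinly documented, so each candidate needs checking.
5. Choose a reproducible deficit, recording it as conditional if it requires citrate. Discarding such lines could lose real defects.
6. Fix and record the medium and citrate dose for the rescue assay, and always include the untransformed mutant. Otherwise, a change of powder could erase the deficit and pass for successful complementation.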